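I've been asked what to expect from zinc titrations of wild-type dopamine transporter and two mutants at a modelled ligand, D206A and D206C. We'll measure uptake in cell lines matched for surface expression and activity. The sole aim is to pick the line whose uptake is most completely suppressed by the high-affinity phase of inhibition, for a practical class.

Unequal expression would be the obvious concern, but the lines are matched. What catches my eye is a removal paired with a replacement that has its own chemistry. The second can have effects when the first has none, making an uninvolved position look involved. That is probably how D206 can pass for a zinc ligand, though labs' results are mixed and anyone claiming the contact should check it structurally.

That mistake needs an inference about what the native residue touches, and we're making none. Even an entirely artificial cysteine contact would serve the class.

I expect roughly half inhibition through the high-affinity site for wild type and D206A, and possibly near-complete inhibition for D206C, at lower potency. I'll run the ordinary submicromolar to millimolar titration, fit the curves, and choose the line with the largest high-affinity fraction.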